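An immunologist who detects a gene's RNA in a cell would naturally assume that the cell makes the protein. But routine PCR assays cannot tell the coding message from RNA copied off the opposite DNA strand. That may be why, in one mouse line, a supposedly confined transgene turns up across several thymus cell types.

The explanation is unsettled, but the hazard is general. When several things can pass a test, crediting every pass to one of them makes it look too abundant.

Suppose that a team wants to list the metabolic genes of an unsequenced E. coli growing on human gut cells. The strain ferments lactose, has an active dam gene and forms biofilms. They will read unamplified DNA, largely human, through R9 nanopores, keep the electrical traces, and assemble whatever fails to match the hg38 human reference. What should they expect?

Failing to match is another test with several ways to pass. Bacterial reads are the wanted message, but repetitive human DNA and probably garbled reads give the same outcome. Genuine bacterial reads may be only a small minority. The team should expect less coverage than they calculate, a fragmented chromosome, and apparent plasmids that are really human repeats. Their gene list could end up both incomplete and contaminated.

Because an unmatched read need not be bacterial, they should also select for a chemical signature. The bacterium's Dam enzyme makes 6-methyladenine at sites roughly 256 bases apart. Humans lack the enzyme, and software can recognise its marks in the traces without a bacterial reference. A reasonable opening rule demands three confidently read sites, at least half of them marked. The team should tune that rule until almost no known human reads pass, and assemble only the unmatched reads that do.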